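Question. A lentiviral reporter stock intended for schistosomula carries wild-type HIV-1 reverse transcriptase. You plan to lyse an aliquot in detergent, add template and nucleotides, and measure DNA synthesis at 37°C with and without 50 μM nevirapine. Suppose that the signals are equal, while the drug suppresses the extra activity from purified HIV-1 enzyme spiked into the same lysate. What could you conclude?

Model answer. The argument depends on an inhibitor having no effect, which is informative only if active inhibitor meets its target. In intact schistosomula this cannot be assumed. Their provirus signal can persist under antiretrovirals despite integration, possibly because the worms bar or remove the drugs.

Such an explanation requires something to separate drug from enzyme, and this tube contains no worm and no intact membrane. Nevirapine needs no metabolic conversion, and the spike shows that it works in this very mixture.

The ordinary interpretation therefore holds. Had the vector's reverse transcriptase been making most of the signal, nevirapine would have lowered it. Most of the reading must come from something else, such as another polymerase or assay background, and it should not be used as a measure of the vector's activity.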